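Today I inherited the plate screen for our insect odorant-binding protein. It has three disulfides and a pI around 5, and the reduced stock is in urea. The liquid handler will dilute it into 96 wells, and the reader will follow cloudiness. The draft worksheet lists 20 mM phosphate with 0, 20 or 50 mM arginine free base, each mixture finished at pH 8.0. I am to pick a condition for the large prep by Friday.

Finishing everything at 8.0 looks tidy, but what would those mixtures read otherwise? With the free base, they would be somewhere around 10–10.5. That could be part of how the additive works, perhaps because more highly charged chains repel and disulfides reshuffle faster. As drafted, my screen might reject arginine after I had neutralised its advantage.

So I'll set the phosphate first, put the arginine in second, and split each mixture three ways: untouched, HCl to 9, and HCl to 8. I'll write down the actual pH at the incubation temperature. Spare wells get carbonate without arginine, matched to the untouched pH, to show whether alkali alone is enough.

There is little evidence to go on, and pH 8 may do perfectly well. I also can't rank on absorbance at 340 nm alone, since clear wells can hide misfolded protein. I'll spin the samples and compare total ligand-binding activity at one pH before committing the stock.

I know of no alkali sensitivity here, but I'll use fresh urea and a short, cold incubation.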